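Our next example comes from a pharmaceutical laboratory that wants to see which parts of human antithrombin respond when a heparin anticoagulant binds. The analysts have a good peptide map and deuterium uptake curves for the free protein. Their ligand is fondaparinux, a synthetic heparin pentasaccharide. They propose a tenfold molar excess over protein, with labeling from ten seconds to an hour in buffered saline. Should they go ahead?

Recall when plentiful heparin causes trouble. A long, unfractionated chain can hold several proteins and may aggregate them, so that even an equimolar mixture shows protection everywhere and yields few peptides. With such material, you would begin near five proteins per chain, label for 30 seconds or less, and titrate. Laboratories differ on how well that works, so you would test it on your own protein.

Now look at this ligand. It is five sugars long and binds a single antithrombin. There is no length of chain on which proteins can gather, and restricting the ligand would merely dilute the signal with unbound protein.

So yes, they should proceed conventionally. They should use the dissociation constant in their saline to check that the protein stays nearly saturated after dilution into deuterium. The bound fraction is free ligand divided by the sum of free ligand and that constant. Then they run matched free and bound time courses in replicate, check coverage as always, and compare uptake, remembering that changes can reflect altered conformation as well as contact.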